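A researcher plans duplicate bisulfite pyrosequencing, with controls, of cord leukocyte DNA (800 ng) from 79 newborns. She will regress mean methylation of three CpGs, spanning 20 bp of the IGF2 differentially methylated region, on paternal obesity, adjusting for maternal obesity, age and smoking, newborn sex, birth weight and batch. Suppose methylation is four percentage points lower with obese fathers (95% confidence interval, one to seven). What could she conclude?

The straightforward reading is that paternal obesity is associated with lower IGF2 methylation in newborns. Averaging could mislead if the three CpGs behaved very differently, but sites within 20 bp in one imprinted region usually move together. Opposing shifts would shrink the mean difference, and one site acting alone would need a drop of about twelve points while its neighbours stayed still, which is unlikely. The mean is therefore a sound summary.

She can conclude that newborns of obese fathers have about four percentage points less methylation at this region in cord leukocytes, plausibly one to seven, after the listed adjustments. This is an observational association and does not establish causation.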